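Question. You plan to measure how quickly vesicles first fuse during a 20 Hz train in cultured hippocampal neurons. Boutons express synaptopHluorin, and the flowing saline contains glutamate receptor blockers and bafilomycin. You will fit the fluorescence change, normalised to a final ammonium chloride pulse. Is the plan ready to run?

Model answer. Fusion is inferred from a label on recycling membrane, so we should ask whether its old signal can outlast the event. With FM4-64, dye that fails to escape before retrieval makes fused vesicles look unfused. Results differ among labs, so such experiments call for a flowing cyclodextrin scavenger and a check that FM2-10 destains no faster.

That error requires a label that must leave the membrane to register fusion. SynaptopHluorin stays attached and brightens as soon as the acidic vesicle opens. Bafilomycin prevents reacidification, so retrieval does not erase the count. There is no dye to clear, and the plan can run as written, with the fluorescence rise reporting cumulative first fusions.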